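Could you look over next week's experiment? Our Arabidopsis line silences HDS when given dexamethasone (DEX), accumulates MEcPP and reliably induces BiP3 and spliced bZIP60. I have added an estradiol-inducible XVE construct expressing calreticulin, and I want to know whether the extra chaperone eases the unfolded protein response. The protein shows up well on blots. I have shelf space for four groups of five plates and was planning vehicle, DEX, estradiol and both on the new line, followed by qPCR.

Replace your two unstressed groups with the parental silencing line. Give everything DEX, and run these together: (1) parent with estradiol's vehicle, (2) parent with estradiol, (3) calreticulin line with vehicle and (4) calreticulin line with estradiol.

Group 2 matters most. Estradiol itself can dampen these MEcPP-triggered markers in plants with no XVE construct, while silencing and MEcPP remain unchanged. Your original layout would credit that drop to calreticulin. The evidence is limited, so let your parent show how large the effect is.

Match doses and timing. Add estradiol after germination to avoid stunting, using the lowest dose and shortest exposure that reliably induce the protein.

For each plate, calculate y = Ct(reference) − Ct(marker), then average by group. Calreticulin's effect in log2 units is (y4 − y3) − (y2 − y1). Test the genotype × estradiol interaction by two-way ANOVA and report its confidence interval. Similar drops in both lines give no evidence of relief.

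Confirm comparable silencing, and compare groups 1 and 3 for leakiness or insertion effects. Since DEX induction is established, unstressed baselines can wait.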